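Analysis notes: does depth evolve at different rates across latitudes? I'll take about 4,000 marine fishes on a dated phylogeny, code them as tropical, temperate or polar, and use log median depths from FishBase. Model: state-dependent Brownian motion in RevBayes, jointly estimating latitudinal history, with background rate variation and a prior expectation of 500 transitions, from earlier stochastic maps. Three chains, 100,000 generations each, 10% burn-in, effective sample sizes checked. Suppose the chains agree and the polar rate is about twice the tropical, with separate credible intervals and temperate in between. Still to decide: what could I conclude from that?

The rate parameter measures how quickly variance in log depth accumulates along branches in each latitudinal state. Using logs makes this proportional change, so a shift from 50 to 100 m counts the same as one from 500 to 1,000 m. Background rate variation lets fast or slow lineages be explained without assigning everything to latitude. Agreement among the chains, with adequate effective sample sizes, indicates that the posterior has been sampled reasonably well.

Could the expectation of 500 transitions be producing the contrast? It would have to reassign a substantial share of branch length, and preferentially put large depth changes into the polar state. With about 4,000 observed tip states, the history is strongly constrained on the recent branches that carry much of the rate information. The figure also comes from earlier stochastic maps, so it should be of the right order. A somewhat different expectation would mainly add or remove brief excursions and alter uncertain deep branches, and misassigning those would tend to blur the rates together. It is not a plausible source of a twofold difference, so I can take the estimates as they stand.

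For scale, twice the Brownian rate means twice the variance per unit time, or about 1.4 times the typical change in log depth over the same interval. The rate has no direction, so it covers movement into both shallower and deeper water. The temperate estimate fits a gradient, and I'll report the posterior rate ratio for each pair of regions.

Conclusion: the rate of depth evolution in these marine fishes is associated with latitude. After allowing for background rate variation, polar lineages evolve in median depth at about twice the tropical rate, a well-supported difference, with temperate lineages intermediate.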